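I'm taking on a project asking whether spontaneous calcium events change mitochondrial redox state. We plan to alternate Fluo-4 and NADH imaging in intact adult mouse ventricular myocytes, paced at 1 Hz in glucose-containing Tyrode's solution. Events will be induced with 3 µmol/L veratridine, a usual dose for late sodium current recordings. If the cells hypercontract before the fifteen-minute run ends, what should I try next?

Before blaming the isolation, I should ask what that concentration was chosen to do. It makes a molecular effect large enough to measure, in apparatus that continually clears away the result. Take away the clearing, and even a trickle can fill a system to its tipping point. A dose that suits the first setting may swamp the second.

Here the trickle is sodium, which a whole-cell pipette would dialyze away. In an intact cell it probably mounts with each beat, until sodium/calcium exchange can no longer keep calcium down. Hypercontracture would then be expected even in excellent cells. I could lose weeks improving the digestion, or shorten the run and mistake the redox changes of dying cells for those of spontaneous activity.

So my next move is to cut the dose more than a hundredfold, since halving it would leave me far too high. Paced mouse myocytes can show unpaced transients within minutes at around 20 nmol/L, with irreversible overload at higher doses. That is a starting point with no dose-response curve behind it. I'll take cells with a quiet baseline, apply 20 nmol/L for over two minutes, and count unpaced peaks for 50 continuous seconds. Then I'll lower the dose if cells still deteriorate, or edge it up if they remain regular, aiming for sustained events and survival through all fifteen minutes.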